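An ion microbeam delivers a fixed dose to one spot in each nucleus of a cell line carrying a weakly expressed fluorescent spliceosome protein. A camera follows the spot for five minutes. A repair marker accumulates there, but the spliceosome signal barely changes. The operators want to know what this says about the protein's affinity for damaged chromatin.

Repeat the irradiation with more protein available: raise expression and, separately, inhibit transcription or splicing for an hour.

The reason follows from mass action. Before sites saturate, bound protein is roughly K × S × f × T, for affinity K, site abundance S, free fraction f and total protein T. Dividing by starting brightness, proportional to T, leaves enrichment proportional to K × S × f. If splicing occupies most molecules, f is tiny, hiding even good affinity. Spots appearing under all three conditions suggest limited supply. Check this hypothesis by photobleaching, since release should speed recovery.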